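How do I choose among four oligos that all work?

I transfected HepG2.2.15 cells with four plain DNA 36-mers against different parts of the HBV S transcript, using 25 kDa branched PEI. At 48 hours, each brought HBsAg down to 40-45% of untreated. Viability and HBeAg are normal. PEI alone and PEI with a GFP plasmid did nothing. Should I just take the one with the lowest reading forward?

Don't pick yet, because an irrelevant 36-mer might give you the same result. Branched PEI loaded with short DNA can cut HBsAg by half or a little more while leaving cell health and HBeAg intact. Your controls cannot detect that, since neither contains the short-DNA complex.

Order a non-targeting, unmodified, single-stranded 36-mer. Run it beside your candidates across a dilution series, keeping the doses and PEI-to-DNA mass ratio identical. A scramble is fine for this purpose, but expect it to suppress HBsAg too, possibly even at your lower doses.

Score each candidate as 1 − T/C, with T its HBsAg reading and C the control reading. If both are 42% of untreated, you have zero specific knockdown. List both percentages too, since the score assumes multiplying effects.

Then check whether S RNA falls relative to that control, and retest using a different transfection reagent, with a fluorescent oligo to confirm delivery. Advance a candidate that passes both checks. The evidence on this PEI effect is narrow and its mechanism is unproven, so use your measured control value in the calculation.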